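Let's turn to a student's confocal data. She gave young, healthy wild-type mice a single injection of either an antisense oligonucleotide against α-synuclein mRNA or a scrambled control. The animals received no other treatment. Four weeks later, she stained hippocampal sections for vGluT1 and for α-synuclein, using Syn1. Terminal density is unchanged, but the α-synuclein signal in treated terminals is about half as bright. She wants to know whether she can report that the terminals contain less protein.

You will remember that there is a setting in which we hesitate over a dim Syn1 signal. That antibody binds residues 91–99, at the edge of the fibril core. When α-synuclein aggregates, the site may become hidden, and protein that is still present can look as though it has gone. In seeded tissue, we would therefore confirm the loss with a C-terminal antibody.

But look at what these mice received. They are young wild-type animals given only an oligonucleotide that lowers synthesis. Nothing here drives aggregation, so we have no reason to expect the epitope to be less accessible in one group. Her Syn1 staining can answer the question.

She should carry on with the ordinary analysis. She outlines terminals using vGluT1 alone, measures background-subtracted Syn1 intensity inside them, and averages within each mouse. Percent loss is 100 × (1 − treated mean / control mean), with mice as the replicates. With staining and imaging matched across groups, she can report that the knockdown roughly halved terminal α-synuclein.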